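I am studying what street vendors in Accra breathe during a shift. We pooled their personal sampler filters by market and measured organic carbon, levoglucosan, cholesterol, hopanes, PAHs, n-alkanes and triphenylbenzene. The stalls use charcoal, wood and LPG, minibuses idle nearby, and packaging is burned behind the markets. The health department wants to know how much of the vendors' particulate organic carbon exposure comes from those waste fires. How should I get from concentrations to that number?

Use a chemical mass balance, and give LPG a place in it even though it emits little carbon and has no tracer of its own.

First, assemble marker-to-carbon profiles for waste, solid fuels, food cooking, traffic and LPG. Natural gas can stand in for LPG. Check whether charcoal and wood are separable.

Next, fit triphenylbenzene alongside your other markers, including odd and even alkanes. Multiply LPG's fitted carbon by each profile ratio and divide by that marker's measured concentration. A large share of any PAH means LPG matters. Without it, the solver can enlarge waste burning to supply that PAH, accepting a poorer triphenylbenzene match in exchange.

Then repeat the fit, deleting only LPG. Waste might climb by something like half while the overall diagnostics hardly respond. That magnitude is untested for your markets, so use this rerun to find it. A shrinking unassigned fraction is no reason to prefer the deletion, particularly if triphenylbenzene becomes overpredicted.

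Give the department the estimate that includes LPG, with a range from changing waste and biomass profiles singly.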